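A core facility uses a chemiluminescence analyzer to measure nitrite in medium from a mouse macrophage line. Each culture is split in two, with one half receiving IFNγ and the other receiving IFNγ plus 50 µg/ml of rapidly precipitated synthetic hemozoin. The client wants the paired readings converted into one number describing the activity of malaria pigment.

Let B be nitrite with IFNγ alone and D the increment from crystals. The ratio is 1 + D/B. At fixed mass, D depends on crystal size: in one mouse line, it approximates B for parasite-sized crystals and 2B for the nanocrystalline aggregates that rapid precipitation favors. The ratio therefore moves from two to three, whatever the detector.

So fix size by acidifying slowly with stirring, and confirm 0.8–1.0 µm by electron microscopy. Natural pigment has its own D, which sparse evidence suggests can exceed that of unsized synthetic material. Only measuring both at equal heme establishes the bias's sign.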